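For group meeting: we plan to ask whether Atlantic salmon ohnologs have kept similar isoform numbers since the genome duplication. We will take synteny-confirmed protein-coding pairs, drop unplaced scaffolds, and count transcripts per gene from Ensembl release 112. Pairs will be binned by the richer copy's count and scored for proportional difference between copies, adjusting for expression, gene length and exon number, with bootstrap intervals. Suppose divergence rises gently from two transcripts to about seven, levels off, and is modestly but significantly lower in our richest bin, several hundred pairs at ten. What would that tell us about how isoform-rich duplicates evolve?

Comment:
We would be tempted to say that isoform-rich ohnologs are held in step, perhaps by dosage balance, so let's see whether we could get that curve without selection. Highly expressed, long, exon-rich genes collect more annotated transcripts, but we adjust for those features. Mispaired or fragmented genes should be largely removed by requiring synteny and dropping unplaced scaffolds, and would tend to inflate divergence anyway.

Our metric explains some of the shape. When the richer copy has two transcripts, the shortfall relative to it cannot exceed one half, whereas at seven it can reach six sevenths. A rise that flattens is therefore partly arithmetic. That doesn't produce a downturn, though, and with several hundred pairs we can't easily blame noise.

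The odd thing is that our richest bin is ten and still holds several hundred pairs. Transcript counts ought to trail away, with a few genes at fifteen, twenty or more. A crowded last bin with nothing beyond it suggests that the annotation keeps only a limited number of models per gene. If so, ten means ten or more. A pair with twenty-five and twelve isoforms would be recorded as identical, and one with twenty and eight as only slightly different. Divergence would drop precisely in that bin. Our covariates can't restore discarded transcripts, and bootstrapping would simply put a tight interval around the bias.

So we would read the dip as a probable annotation ceiling, which tells us nothing reliable about how isoform-rich duplicates evolve. We're fairly sure of that, although we are inferring the cap from the distribution. The one check to make before presenting is a histogram of transcripts per protein-coding gene across the whole salmon annotation in release 112. If it stops dead at ten, we'll mark that bin as censored and confine our conclusions to annotated counts in pairs where both copies fall below it.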